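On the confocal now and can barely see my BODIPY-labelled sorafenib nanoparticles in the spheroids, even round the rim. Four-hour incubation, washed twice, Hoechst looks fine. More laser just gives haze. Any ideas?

With even the rim dark, I'd suspect settings or weak particle fluorescence before poor penetration. Turn the laser down and image a drop of your dosing suspension. For BODIPY FL, use 488 nm, collect 500 to 550 nm and open the pinhole to 2 Airy units. Check your variant, as some need redder settings.

If the drop is dim, dissolve some particles in DMSO and compare with an equal dilution in water. Strong brightening suggests self-quenching, so load less dye. If that doesn't help, compare with matched sorafenib-free particles, since some drugs dim a dye packed alongside them. If both the DMSO and water samples are dim, you need more or fresher dye.

If the drop is bright, uptake is low or the dye has washed out. Focus on cells nearest the coverslip, using an untreated spheroid to judge autofluorescence. Next time, incubate for 24 hours and image live in phenol red-free medium.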